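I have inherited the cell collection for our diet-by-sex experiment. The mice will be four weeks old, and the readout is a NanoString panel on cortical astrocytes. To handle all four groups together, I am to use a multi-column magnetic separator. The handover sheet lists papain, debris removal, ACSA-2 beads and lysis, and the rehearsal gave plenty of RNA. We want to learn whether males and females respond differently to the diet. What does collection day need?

An ACSA-2 fraction from cortex this young can contain one O4-positive oligodendroglial cell in every three cells. The likely cause is that some share the target antigen, ATP1B2, so a different magnet will not help me. Nor can the panel tell which cell supplied a transcript. If diet changes the mixture more in one sex, I could report a false interaction.

I therefore need an extra set of columns at the start. After Fc blocking, I will give each sample anti-O4 beads at the datasheet dose for 15 minutes at 2–8°C, wash, and run it through the magnet. Everything that passes through, washes included, goes forward to ACSA-2 labelling. I must keep the two bead incubations separate or I will discard astrocytes too.

That ought to take me from roughly three-fifths astrocytes to about 85%. Support for those numbers is slim, so I will rehearse on a divided sample, depleting only half, and compare yield and ACSA-2, O4 and viability staining. On the day, I will measure leftover O4-positive cells in all four groups.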